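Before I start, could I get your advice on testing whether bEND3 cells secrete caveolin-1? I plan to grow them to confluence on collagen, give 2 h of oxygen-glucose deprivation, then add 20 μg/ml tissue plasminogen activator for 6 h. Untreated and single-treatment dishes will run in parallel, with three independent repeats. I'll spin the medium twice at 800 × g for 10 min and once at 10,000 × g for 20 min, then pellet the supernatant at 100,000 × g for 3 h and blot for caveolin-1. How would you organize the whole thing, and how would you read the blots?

Let's put the amounts on the board. A confluent 10 cm dish holds roughly 0.5–1 mg of cell protein, while six hours of vesicle release might yield around a microgram or less. Caveolin-1 is abundant in endothelium and embedded in membranes, so your final spin should collect it, but we may need two or three dishes per lane.

Could dying cells supply that band? If an extra 1% died, they would contain roughly 5–10 μg of protein, so around a tenth would have to become small fragments to rival the vesicles. Detached cells and large debris leave in the clearing spins, and bEND3 cells generally tolerate two hours of deprivation. I would not expect death to dominate, but we can check with LDH release and, more sensitively, calnexin in the pellet.

Added protein could also distort loading. At 20 μg/ml, 10 ml contains 200 μg of tPA, so just 0.5% carryover rivals our vesicle protein. We should therefore load by equal cell equivalents.

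I would keep your design, with untreated, deprivation-only, tPA-only and combined dishes. We give them all identical washes and medium changes, then collect for six hours in equal volumes of serum-free, glucose-containing medium, with tPA vehicle in the controls. We save the deprivation medium separately, run your spins cold, and keep matching cell lysates. We blot pellets and lysates for caveolin-1 at about 22 kDa, TSG101 or ALIX, and calnexin.

A pellet band with vesicle markers, little calnexin and unchanged LDH supports secretion in small vesicles. A stronger band per cell after treatment means increased release, and comparing the combination with each single treatment shows whether they add. The lysate need not fall, because the exported share may be tiny. If calnexin and LDH rise alongside caveolin-1, we would attribute that increase to possible injury instead.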